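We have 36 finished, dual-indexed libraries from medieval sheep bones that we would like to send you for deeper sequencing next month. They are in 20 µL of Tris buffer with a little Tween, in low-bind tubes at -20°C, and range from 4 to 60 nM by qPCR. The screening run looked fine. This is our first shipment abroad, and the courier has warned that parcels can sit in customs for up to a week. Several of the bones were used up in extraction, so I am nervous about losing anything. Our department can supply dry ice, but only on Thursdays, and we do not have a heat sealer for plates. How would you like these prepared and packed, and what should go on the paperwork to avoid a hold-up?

Please send 10 µL of each library and keep the rest at -20°C, so that a lost parcel cannot cost you a sample. Even at 4 nM, that is normally enough for pooling, and the retained half can be reamplified if necessary.

You don't need dry ice. Libraries in Tris and Tween tolerate a week at room temperature, whereas dry ice would run out during a long hold and a Thursday dispatch invites a weekend delay. Ship by tracked express on a Monday or Tuesday, avoiding public holidays, in an insulated box with frozen gel packs.

Leaks and evaporation are the greater risks, so use low-bind screw-cap tubes, ideally with O-rings, which also removes the need for a sealer. Locking snap caps wrapped in Parafilm will do. Label the lids and sides, spin down, and pack the tubes in a padded freezer box, taped shut inside two sealed bags with absorbent paper. Aliquot in your post-PCR area, since these are amplified libraries.

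On the waybill and pro forma invoice, write "Purified, PCR-amplified DNA libraries from archaeological sheep bone (Ovis aries) in non-hazardous buffer. Non-infectious, containing no tissue or viable organisms. For laboratory research only, not for resale." List 36 tubes of 10 µL, a realistic nominal value, the country of origin, both parties' phone numbers and any required customs identifiers, and confirm the tariff code with your courier. Attach three copies and a signed declaration on letterhead repeating the description and stating that domestic sheep are not CITES-listed. Do not use a UN3373 label.

Rules on animal-derived material vary, so send us the draft paperwork and wait for confirmation of any import permit before booking. Check that your sampling agreement allows export, too.

Finally, email the tracking number and a sample sheet with tube IDs, both index sequences, concentrations, fragment sizes, library method, any custom primers and the depth wanted. Enclose a printed copy, and say whether you want leftovers returned.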